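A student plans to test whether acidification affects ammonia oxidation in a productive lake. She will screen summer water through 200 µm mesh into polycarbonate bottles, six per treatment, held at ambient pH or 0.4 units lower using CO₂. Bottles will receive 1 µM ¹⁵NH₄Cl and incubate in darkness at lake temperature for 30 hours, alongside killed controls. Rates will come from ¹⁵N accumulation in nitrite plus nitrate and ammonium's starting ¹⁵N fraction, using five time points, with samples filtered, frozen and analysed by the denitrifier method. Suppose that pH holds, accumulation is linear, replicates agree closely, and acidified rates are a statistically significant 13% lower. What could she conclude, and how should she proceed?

Inside each bottle, I picture nitrifiers sharing the dark with algae, bacteria and the small grazers that pass a 200 µm mesh. Photosynthesis stops, but feeding and excretion continue. Could respiration exhaust the oxygen? That seems unlikely in initially aerated water, and steady accumulation argues against it. Stable pH removes the worry of drift, while measuring nitrite plus nitrate captures the product even if nitrite oxidation slows.

The ammonium pool concerns me more. Over 30 hours, algae and bacteria take up labelled ammonium while grazers and decomposers release unlabelled ammonium. In productive summer water, turnover can take roughly hours to a day, so nitrifiers may encounter progressively less enriched substrate. Using the starting ¹⁵N fraction would then underestimate oxidation. Equal dilution would largely cancel between treatments, but added CO₂ could alter uptake or regeneration, and killed controls would reveal neither.

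Does linearity rule this out? It argues against severe dilution, but enrichment that gradually fell roughly a quarter further in acidified bottles could explain the whole difference, with a bend that five points might not clearly show. Replicates would share that bias. Still, real inhibition is plausible, since a drop of 0.4 units lowers free ammonia by roughly 60%.

I would conclude that acidification reduced labelled product accumulation by 13%, with a real risk that this misstates the change in ammonia oxidation. I am confident the design leaves that ambiguity, though unsure how much it matters here. Her one addition should be to measure ammonium concentration and ¹⁵N fraction at every time point, using spare frozen filtrate if available, and recalculate rates with the changing enrichment. If the difference persists, she can reasonably report short-term suppression of ammonia oxidation in this water.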